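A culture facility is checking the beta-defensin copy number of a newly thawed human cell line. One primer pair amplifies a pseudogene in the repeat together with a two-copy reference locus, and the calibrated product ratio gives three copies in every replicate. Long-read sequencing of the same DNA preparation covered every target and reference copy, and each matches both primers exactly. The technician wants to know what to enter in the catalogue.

**When can a reproducible ratio give an integer that is too low?**

This happens when a variant under a primer stops one copy from amplifying, a particular risk in pseudogenes. Every replicate then misses the same copy.

**Could that be happening in this line?**

No. Every copy has been sequenced and matches both primers, so there is no mismatch to hide one.

**What should the technician record?**

The technician should enter three copies, provided the usual run controls passed. The entry needs neither an extra assay nor a warning about undercounting.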